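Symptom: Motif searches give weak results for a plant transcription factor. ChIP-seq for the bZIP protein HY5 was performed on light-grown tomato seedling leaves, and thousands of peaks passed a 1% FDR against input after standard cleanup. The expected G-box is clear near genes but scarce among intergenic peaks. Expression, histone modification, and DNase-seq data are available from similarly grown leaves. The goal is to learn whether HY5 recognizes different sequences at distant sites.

Likely cause: The motif fades specifically away from genes, for a factor that normally binds accessible DNA. That pattern suggests false peaks in closed chromatin, which collect in the distal class. They can form a quarter or more of all calls despite a stringent FDR, because significance over input does not measure the chance of validating.

Remedy: Step 2 is the actual correction, and steps 3 to 6 verify it.

1. Take DNase-sensitive regions from the leaf data. Closely related material is acceptable, and ATAC-seq is a plausible alternative.

2. Trim each peak to its most enriched 250 bp or so. Retain it only if this directly overlaps a sensitive region, and file the others separately. Do likewise for any factor being compared.

3. Generate 1,000 sets of size-matched random regions from input read positions. Confirm that the peaks overlap open chromatin far more often than these do.

4. Count removals for promoter peaks (centers within about 500 bp of a transcription start) and distal peaks separately. Expect mostly distal losses. Very large losses may mean a poor antibody or an ill-matched map.

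5. In two independent ChIPs, run qPCR on 10 to 15 randomly selected loci from each of three classes: retained, removed, and open without a peak. Normalize to input, then divide by the average of two negative control loci. Score values of 2 or above as bound. Only the retained class should regularly qualify.

6. Verify that removed peaks carry far fewer G-boxes, active histone marks, and partner factor peaks. If they match the retained class or often pass qPCR, reassess the map or the filtering.

7. Repeat motif discovery on retained promoter and distal sites separately.

Cautions: Skip this remedy for pioneer factors, heterochromatin proteins, or conditions that reshape chromatin relative to the map. Some genuine sites will be removed. Support for the size of the benefit is thin, and it may shrink with deep, reproducible data, so rely on step 5. That step cannot rule out antibody cross-reactivity.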